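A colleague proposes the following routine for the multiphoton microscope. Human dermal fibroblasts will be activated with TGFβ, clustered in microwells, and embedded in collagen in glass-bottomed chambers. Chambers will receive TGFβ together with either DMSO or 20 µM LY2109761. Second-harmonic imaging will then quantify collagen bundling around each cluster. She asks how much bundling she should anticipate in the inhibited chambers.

Anticipate substantial bundling. Whatever microscope records it, 20 µM LY2109761 makes these clusters remodel collagen through MEK–ERK, even when TGFβ is omitted. Viability and SMAD blockade will look fine, inviting a false verdict of receptor independence.

The plan needs threefold dilutions from 20 µM to under 1 µM, applied 90 minutes before TGFβ, plus chambers containing drug alone. Equalize DMSO at 0.2% or below, image after 72 hours, and compare bundling dose by dose. Make 2 µM, which does suppress remodeling, the main inhibited condition.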